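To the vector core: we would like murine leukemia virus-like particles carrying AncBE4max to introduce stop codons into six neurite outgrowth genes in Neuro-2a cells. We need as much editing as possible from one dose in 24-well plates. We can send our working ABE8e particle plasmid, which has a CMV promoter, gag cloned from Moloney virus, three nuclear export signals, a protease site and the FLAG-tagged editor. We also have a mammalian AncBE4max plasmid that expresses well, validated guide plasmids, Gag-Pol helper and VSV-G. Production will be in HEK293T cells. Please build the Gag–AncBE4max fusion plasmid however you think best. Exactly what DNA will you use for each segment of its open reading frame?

Your two plasmids show that this Gag works with ABE8e and that AncBE4max expresses alone. What you need is abundant full-length fusion in particles, so we considered what could change when they are joined.

At the protein level, AncBE4max is larger, with its APOBEC domain and two UGIs. That may lower loading somewhat, but the cargo is protein, so no viral genome limit applies, and both UGIs help produce clean stop codons. Its nuclear localization signals compete with assembly, but your three export signals already address that. The protease site should also transfer if we preserve its neighbouring residues.

The RNA is less predictable. Gag cloned from Moloney virus retains viral splicing signals, including an alternative donor in the capsid region. Whether that donor is used depends on the acceptors downstream, and the editor swap introduces new candidates. A splice could remove the end of Gag and the start of the editor, reducing active cargo from a plasmid that sequences perfectly. Neither parent tests this pairing, and helper Gag-Pol would still make particles, hiding the loss. Synonymous recoding removes those donors without altering the protein. Since this transcript need not be packaged or replicated, we have little reason to keep native gag codons, and the cost is one synthetic fragment.

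We will use newly synthesized, human-codon-optimized Moloney gag, with splice donors removed and no stop codon, followed by your existing DNA for the three export signals, protease site and FLAG. Your mammalian plasmid will supply the complete AncBE4max, in frame, including both nuclear localization signals and both UGIs. Missplicing with native gag is an unproven risk, but we are fairly confident this build gives your single dose its best chance.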